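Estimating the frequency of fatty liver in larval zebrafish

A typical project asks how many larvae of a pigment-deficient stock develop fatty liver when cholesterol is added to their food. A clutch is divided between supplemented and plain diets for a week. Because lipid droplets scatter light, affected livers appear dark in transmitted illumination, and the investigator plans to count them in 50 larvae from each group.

A count made immediately, or after one day without food, can overlook a quarter to a third of responders. Opacity becomes most consistent after about 48 hours of fasting, and raising the cholesterol dose does not replace that wait.

Feed 4% cholesterol by weight twice daily from day 6, preparing the control food identically without the supplement. After the morning meal on day 13, transfer both groups to clean water and withhold food until the same hour on day 15. Anesthetize and photograph them at fixed illumination, exposure and white balance. Score each liver, and divide its mean gray value by that of adjacent muscle. Lower ratios denote darker livers.

Controls must stay clear, as starvation can also cause steatosis. Confirm lipid in a subset with Oil Red O. Since the interval has limited support, check it in each stock by imaging individually housed larvae at 0, 24 and 48 hours. Longer fasts have no demonstrated advantage. Record the outcome as fasting-associated steatosis, giving the duration.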